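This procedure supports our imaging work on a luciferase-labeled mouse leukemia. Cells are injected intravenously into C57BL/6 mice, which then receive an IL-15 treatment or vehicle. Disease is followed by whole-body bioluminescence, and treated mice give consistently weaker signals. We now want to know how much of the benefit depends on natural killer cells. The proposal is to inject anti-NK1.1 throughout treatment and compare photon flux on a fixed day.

Establish whether the leukemia binds anti-NK1.1 before booking the imager. Tumors can display markers of other lineages. Losing NK cells may raise the signal while antibody attack on the leukemia lowers it, and the camera records only the net result.

1. Stain the labeled stock that you will inject, using the depleting clone. Include a viability dye, Fc block and an isotype to control for false staining, and C57BL/6 splenocytes to show that the stain works.
2. Stain leukemia recovered from untreated mice, since the marker may appear in vivo. Gate out host lymphocytes so that they are not scored as tumor.
3. Compare anti-NK1.1 with isotype in vehicle-treated mice. A weaker signal reveals an effect independent of IL-15. Equal signals do not clear a positive tumor, because opposing effects can cancel.
4. If the leukemia is positive, change the design. Knock the target out of the line, then confirm that it still grows, still responds to treatment and is no longer directly affected by the antibody. Alternatively, use genetically NK-deficient hosts, remembering that the deficiency can alter how other responses develop. Either option needs validation here. Do not simply deplete earlier, because antibody may remain at injection.
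5. With a negative line or a validated knockout, cross IL-15 or vehicle with anti-NK1.1 or isotype. Measure depletion using a different NK marker and adjust dosing, because bound antibody can mask NK1.1.
6. Within each antibody condition, calculate protection as mean log flux with vehicle minus mean log flux with IL-15. The depleted cells' contribution is protection under isotype minus protection under depletion. Check that depleted vehicle mice are well above background. This arithmetic cannot rescue a susceptible line, since direct killing changes the burden to be controlled.
7. If protection holds or improves and direct action remains possible, report the role of NK cells as undetermined. Confirmed depletion says nothing about what the antibody did to the leukemia.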